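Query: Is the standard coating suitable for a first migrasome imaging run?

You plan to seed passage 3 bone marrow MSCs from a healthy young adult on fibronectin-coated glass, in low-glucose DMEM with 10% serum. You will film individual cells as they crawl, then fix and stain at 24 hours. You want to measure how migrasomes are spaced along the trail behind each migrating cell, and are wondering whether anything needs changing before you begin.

Keep the fibronectin, at 5 µg/cm². A change of coating is worthwhile when you just want more migrasomes per cell in your images, because these MSCs carry more on poly-L-lysine at 24 hours. Your measurement, though, is spacing along a migration trail, and fibronectin is the right surface for producing those trails. Extra migrasomes left where a stationary cell has drawn in its edge would contribute nothing to it. Film as intended, fix at 24 hours, stain with fluorescent wheat germ agglutinin and measure along the trails.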